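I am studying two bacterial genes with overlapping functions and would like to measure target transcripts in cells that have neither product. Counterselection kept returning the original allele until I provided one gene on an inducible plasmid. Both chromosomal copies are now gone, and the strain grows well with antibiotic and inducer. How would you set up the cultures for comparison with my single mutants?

Try to cure the plasmid first, by passaging without antibiotic or inducer and checking sensitive colonies by PCR. A mutant that was hard to recover may still grow well, whereas an uninduced plasmid can leak enough protein to weaken your phenotype. Sequence the parent and the strain before and after curing. For any additional mutation, check whether restoring the gene impairs growth and whether disrupting it alone reproduces the phenotype. Compare verified, plasmid-free strains in unsupplemented medium. Deplete instead, measuring leftover protein, only if you cannot obtain healthy cured cells that need no suppressor.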